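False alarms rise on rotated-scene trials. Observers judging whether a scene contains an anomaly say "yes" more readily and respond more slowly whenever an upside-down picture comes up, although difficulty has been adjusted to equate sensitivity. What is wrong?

The likeliest problem is that upright and inverted trials are mixed together. Equating sensitivity leaves the criterion free to differ, and inversion makes normal scenes look odd. If d′ really is matched, hits should have risen along with false alarms. I would consider three causes, likeliest first.

1. Observers mistake the strangeness of inversion for an anomaly. Mixing may encourage this, and switching orientation may slow them. Run orientations in separate blocks, giving half the observers each order and shuffling anomalous and normal scenes within blocks. Define anomalies with examples in both orientations, then give about 20 practice trials of each with feedback.
2. The difficulty adjustment introduced a difference. Matching hits or percent correct does not necessarily match d′, and unequal exposure or anomaly size can change strategy. Recalibrate on d′ and include some physically matched trials.
3. Inverted trials are rarer or more often anomalous, which invites surprise or informed guessing. Use equal numbers, with 50% anomalies in each, and counterbalance scenes across observers.

Check the trial counts first, then compute d′ and c for each observer and orientation. Next, have a few people rate their confidence and click on each anomaly they report. Scattered, unsure false alarms suggest general strangeness, while repeated clicks on one object identify a scene to replace. The ratings also give ROC curves for checking the sensitivity match.

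To confirm that mixing matters, randomly assign observers to mixed or blocked versions and test whether blocking shrinks both differences. Report the shift as an effect of inversion only if it survives blocking. If you only need sensitivity, show two scenes in the same orientation and ask which contains the anomaly.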